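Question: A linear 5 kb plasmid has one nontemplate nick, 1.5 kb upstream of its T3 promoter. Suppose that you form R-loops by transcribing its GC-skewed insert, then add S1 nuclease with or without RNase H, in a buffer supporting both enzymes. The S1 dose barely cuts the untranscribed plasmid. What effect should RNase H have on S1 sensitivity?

Model answer: Enzyme incompatibility is the obvious concern, but the buffer supports both activities.

The nick raises a subtler possibility, because a displaced strand with a free end can fold up and fail to return when its rival leaves. When an R-loop starts at a nontemplate nick, that strand often pairs with itself, apparently in hairpins. RNase H then exposes the template and increases S1 cleavage, producing a fragment ending at the nick and a downstream smear.

That requires a break in the stretch being displaced. This nick lies 1.5 kb behind the promoter, in DNA that remains duplex, so the looped-out strand is anchored on both sides. It should reanneal as the RNA is digested. Expect RNase H to erase the transcription-dependent S1 sensitivity, leaving full-length duplex.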